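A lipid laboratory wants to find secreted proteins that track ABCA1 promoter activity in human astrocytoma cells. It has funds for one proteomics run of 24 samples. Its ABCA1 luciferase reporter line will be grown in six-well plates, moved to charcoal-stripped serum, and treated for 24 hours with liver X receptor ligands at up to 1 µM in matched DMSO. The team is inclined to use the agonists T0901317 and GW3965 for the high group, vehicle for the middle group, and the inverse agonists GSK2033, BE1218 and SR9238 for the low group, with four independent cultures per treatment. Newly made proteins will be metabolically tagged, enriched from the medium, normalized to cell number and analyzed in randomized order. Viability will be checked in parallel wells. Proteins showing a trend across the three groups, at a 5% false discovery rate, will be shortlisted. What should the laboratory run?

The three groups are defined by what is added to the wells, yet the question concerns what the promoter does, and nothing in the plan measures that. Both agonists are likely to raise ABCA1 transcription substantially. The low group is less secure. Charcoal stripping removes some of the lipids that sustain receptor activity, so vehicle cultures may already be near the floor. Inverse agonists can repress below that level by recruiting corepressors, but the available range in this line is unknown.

Is even the direction of each compound's effect established in these cells? The name inverse agonist records behavior in a particular assay. A nuclear receptor ligand shifts the balance between coactivators and corepressors, and that balance varies with cell type and promoter. A compound that represses elsewhere could therefore be a partial activator here, especially against a low baseline. The stated facts do not show whether any of the three does this. If one did, a third of the low group would lie above vehicle, weakening real trends while viability looked normal.

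The laboratory should first run a luciferase dose response for each ligand, up to 1 µM, beside vehicle in the intended serum and tagging medium for 24 hours. This will reveal both the direction and the room available below baseline. Only compounds that reproducibly repress should count as low, and any that activates should be treated as an inducer. The 24 cultures should then be analyzed against each treatment's measured, signed change from vehicle.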